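When does a good score mean something other than it claims? In picture memory tests, calling a lookalike image "new" is often counted as spotting the change. People who never recall the original give that answer too, so an easily forgotten category of pictures can appear especially well discriminated.

A lysate assay detects protein by the slower tumbling of a fluorescent probe once bound. Leftover DNA and RNA also raise the reading, probably by thickening the solution, so target-free samples seem to contain target. Each score has a second route to a high value.

**Exercise**

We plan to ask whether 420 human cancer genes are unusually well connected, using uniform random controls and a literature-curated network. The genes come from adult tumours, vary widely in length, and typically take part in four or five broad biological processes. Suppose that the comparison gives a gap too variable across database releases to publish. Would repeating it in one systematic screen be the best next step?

**Solution**

These groups differ in something besides their label, and if that also raises the score, cleaner measurement will preserve the false impression. Partner count is our score, and having many functions is its second route, like forgetting or leftover DNA. Multifunctional genes have more partners, so uniform controls will probably exaggerate what is specific to cancer.

Disease genes are concentrated in functions with distinctive network positions. A systematic screen leaves that intact, and degree matching would simply erase the quantity being tested. Nor can function be digested away like DNA, so the controls must share it.

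Take Gene Ontology process terms covering at least 500 genes whose child terms each cover fewer. Draw 420 annotated non-disease genes. Since every gene brings multiple terms, improve the whole set by random swaps, accepting those that lower the summed squared differences in term counts. About 10,000 proposals usually suffice. Make 1,000 such sets and report the gap against both matched and uniform controls.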